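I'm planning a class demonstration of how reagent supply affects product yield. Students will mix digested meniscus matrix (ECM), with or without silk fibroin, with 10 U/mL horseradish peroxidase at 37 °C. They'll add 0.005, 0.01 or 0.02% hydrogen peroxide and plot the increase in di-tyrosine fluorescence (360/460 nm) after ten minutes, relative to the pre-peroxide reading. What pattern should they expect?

Start with what is in that first reading. Biological material often shines at the wavelength chosen for the target, and a calculation that ignores this gives the target credit or blame for the extra light. In calcium imaging, barely labelled adrenal cells seem to respond weakly, probably because most of their resting brightness is their own glow.

Your ECM likewise supplies baseline light, with the added complication that this reaction removes some of it. Without silk, expect negative values that become more negative as peroxide increases. Students might decide that peroxide prevents crosslinking. With silk, the values should be positive, but may hide a similar loss.

ECM fluorescence drops for about ten minutes after both reagents are added, possibly from oxidative damage, so your endpoint is near the bottom. A no-peroxide control would miss this just as the initial reading does. Have students read at least every five minutes, continuing well beyond the dip. Keep the ECM-only wells with both reagents at every dose, and add matching silk-only wells. They should zero each ECM curve at its measured minimum, list the drop separately, and zero the other curves at the start. Finally, have them plot each blend alongside silk plus ECM, and tell them that the two need not coincide.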